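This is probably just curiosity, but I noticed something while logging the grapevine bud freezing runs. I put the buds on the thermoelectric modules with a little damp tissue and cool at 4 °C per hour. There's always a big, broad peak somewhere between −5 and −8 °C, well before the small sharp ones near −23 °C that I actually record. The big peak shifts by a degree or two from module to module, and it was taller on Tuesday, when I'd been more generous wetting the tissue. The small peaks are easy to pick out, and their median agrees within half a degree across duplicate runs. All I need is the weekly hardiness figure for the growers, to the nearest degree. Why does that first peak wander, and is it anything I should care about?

That peak is normal and won't affect your weekly figure. It is the high temperature exotherm, the heat released when water in the damp tissue and outside the bud's cells freezes, which doesn't kill a dormant bud.

It wanders because ice nucleation is partly chance, so each module starts freezing at a slightly different temperature. Tuesday's was taller because there was more water to freeze.

The small, sharp peaks mark the supercooled primordia freezing and dying, so you are recording the right thing, and agreement within half a degree is ample. Keep the tissue lightly damp and carry on reporting the median as your LT50.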